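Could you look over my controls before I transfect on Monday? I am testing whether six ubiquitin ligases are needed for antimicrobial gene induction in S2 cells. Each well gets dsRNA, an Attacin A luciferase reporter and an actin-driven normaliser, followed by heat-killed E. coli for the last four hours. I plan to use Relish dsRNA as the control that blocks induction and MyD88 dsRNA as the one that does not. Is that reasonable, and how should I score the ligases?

A hasty ranking by raw luciferase would mistake poor transfection or cell loss for a signalling defect, so normalise every well. Your controls are fine.

Relish misleads when it is used as a negative control for Spätzle-induced Drosomycin in S2 cells, a Toll response that can need both Relish and Dorsal. You are inducing Attacin A with E. coli, which is an ordinary Imd response with Relish as its expected transcription factor. Go ahead as planned.

1. Include GFP dsRNA wells with and without bacteria on each plate.
2. Calculate R as reporter divided by normaliser, then report 100 × R(knockdown) / R(induced GFP). The unstimulated wells define complete loss of induction.
3. Check on the first plate that Relish knockdown approaches that baseline and MyD88 knockdown leaves most induction. Labs have had mixed results with control patterns, including that Drosomycin one, so take effect sizes from your own cells.
4. Repeat promising ligases with an independent dsRNA.
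5. Confirm them in infected and uninfected flies using several targets, since Attacin A and Diptericin can respond differently.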